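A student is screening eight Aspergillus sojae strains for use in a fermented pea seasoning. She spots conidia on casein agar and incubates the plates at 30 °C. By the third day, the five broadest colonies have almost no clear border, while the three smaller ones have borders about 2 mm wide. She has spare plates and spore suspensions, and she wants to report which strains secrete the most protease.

A quick report would call the five broad strains poor producers, although they may secrete as much as the others or more.

**1. Why might the borders give the wrong order?**

A border shows only how far digestion has run ahead of growth. A rapidly advancing mold can cover the agar as it clears, leaving nothing visible even when secretion is strong. Looking a day sooner may not help, because little enzyme has built up by then.

**2. How should she repeat the screen?**

She should let the halos develop after growth has stopped. Chilling essentially halts the mold, while enzyme already released keeps diffusing and slowly digesting casein.

She spots about 1,000 conidia per strain on replicate plates of equal depth, using one nitrogen source and omitting nitrate, which can hide weak producers. After three days at 30 °C, she marks the colony edges and takes photographs. **She then keeps all plates at 4 °C for seven days**, wrapped against drying.

On day 10, she floods them with 0.4 M trichloroacetic acid to precipitate undigested casein and end the assay. She measures colony diameter C and outer clearing diameter H, and reports both with the halo width, (H − C)/2.

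**3. What must she check before trusting the outcome?**

These timings have limited support, and that comes from A. oryzae, so she should first photograph pilot plates through the cold week. Colonies must stay at their marks, a known producer must clear beyond its edge, and uninoculated agar must remain opaque. Continued spreading rules the method out. If little free agar remains, she shortens the growth phase, then fixes one schedule for all strains.

A blank casein plate does not prove that protease is absent, and small differences may be unreliable. Because chilling may favor mobile or cold-active enzymes, she should confirm important differences in supernatants at the seasoning's fermentation pH and temperature.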